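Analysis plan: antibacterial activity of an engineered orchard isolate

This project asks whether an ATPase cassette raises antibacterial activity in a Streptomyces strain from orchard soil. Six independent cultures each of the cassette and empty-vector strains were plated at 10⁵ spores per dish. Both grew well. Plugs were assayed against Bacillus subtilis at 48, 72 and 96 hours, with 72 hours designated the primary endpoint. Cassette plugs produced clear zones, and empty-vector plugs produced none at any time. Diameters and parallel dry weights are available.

The existing plates will be analysed as a straightforward comparison of two groups. A heavy inoculum can hide an ATP drain when it pushes the control into antibiotic production, probably by exhausting nutrients. That would call for replating at about 10³ spores. Here the control grew well and remained inactive throughout, so it is masking nothing. Reports of the density effect are inconsistent across laboratories, and anyone reusing this plan should inspect their own control zones.

1. The independent culture will be the unit of analysis, with its replicate plugs averaged.
2. We will report how many cultures of each strain were active at 72 hours, together with the mean diameter and 95% confidence interval for the cassette strain. The other days will provide supporting descriptions.
3. Dry weights will be compared to judge whether extra growth could contribute.
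4. Controls will be recorded as below the detection limit. No fold increase will be calculated, because an absent zone does not specify a concentration.

Conclusions will apply to the medium and inoculum tested.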